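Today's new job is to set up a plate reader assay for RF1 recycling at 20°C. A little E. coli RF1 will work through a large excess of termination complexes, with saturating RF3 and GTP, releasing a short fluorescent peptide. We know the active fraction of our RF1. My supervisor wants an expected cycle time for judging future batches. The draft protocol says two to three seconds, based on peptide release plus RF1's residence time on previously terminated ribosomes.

That benchmark would make good RF1 look mostly dead. Each productive cycle in my wells uses a fresh complex, which must undergo slow activation before it rotates and lets RF1 go. Previously terminated ribosomes skip this, and adding half a second for peptide release cannot make up for it. The delay limits turnover even though the reader never sees rotation, and extra RF3 will not remove it.

I will plan for roughly 25 to 30 s per cycle and collect several minutes of data. After converting fluorescence to peptide concentration, I will calculate:

cycle time = active RF1 concentration / initial rate of peptide release.

A separate single-turnover measurement with excess RF1, on a rapid mixer, will tell me whether the chemistry is fast as expected.

Temperature is my biggest practical worry. Activation speeds up nearly fortyfold between 20°C and 30°C, so I will measure it in the wells as the instrument warms. The planning figures rest on short peptides and one stop codon, so our final benchmark should come from our own complexes.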